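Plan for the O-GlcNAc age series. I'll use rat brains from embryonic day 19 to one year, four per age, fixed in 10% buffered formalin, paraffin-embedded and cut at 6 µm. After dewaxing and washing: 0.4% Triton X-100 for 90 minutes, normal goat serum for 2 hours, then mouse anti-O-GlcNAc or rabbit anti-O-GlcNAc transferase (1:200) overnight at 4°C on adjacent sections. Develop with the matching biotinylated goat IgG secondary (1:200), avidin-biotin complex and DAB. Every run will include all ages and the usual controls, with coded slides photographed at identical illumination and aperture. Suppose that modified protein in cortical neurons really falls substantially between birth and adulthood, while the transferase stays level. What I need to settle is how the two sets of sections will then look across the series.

The signal begins as a sugar attached to nuclear and cytoplasmic proteins. O-GlcNAcase can remove it before fixation, and formalin reaches the centre of a large brain more slowly, which could exaggerate an adult decline. Cortex is superficial, however, so prompt fixation should keep this small beside a substantial biological change. Once the proteins are crosslinked, the sugar stays with them through alcohols, wax and Triton, which chiefly remove lipids and small molecules.

At detection, endogenous peroxidase, biotin or rat IgG recognised by the anti-mouse secondary could also deposit DAB. To conceal the decline, this background would have to rival specific neuronal staining and increase with age. Peroxidase and IgG lie mainly in blood and vessels, while accessible biotin is usually low in paraffin sections without heat retrieval. The usual controls lacking primary antibody would reveal all three at each age.

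Finally, neurons spread apart as neuropil grows, so a whole field can become paler without any change per cell. That can be noticeable at low magnification, but comparing individual neuronal nuclei and cell bodies in matched cortical regions largely removes it.

The O-GlcNAc sections should therefore show strong brown neuronal staining around birth and clearly weaker staining in adults, while the adjacent transferase sections show broadly similar neuronal intensity throughout. There is no conflict between these patterns, since modification also depends on sugar donor supply, enzyme activity and removal. With development kept short of saturation, DAB will show the direction and approximate timing of the fall, though not its fold size.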